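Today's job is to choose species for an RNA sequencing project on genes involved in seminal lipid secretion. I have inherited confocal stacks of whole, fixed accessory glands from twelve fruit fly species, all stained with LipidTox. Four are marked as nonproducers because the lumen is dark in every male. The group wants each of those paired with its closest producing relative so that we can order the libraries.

I should puncture and restain glands from those four before choosing any pairs. An intact wall can block dye in every male of a species, so I could end up comparing two producers. Until then, all four are unknown.

I will open a positive species alongside, check that secretion remains, and image near the cut. Luminal structures stained by LipidTox will identify a producer. I will accept a nonproducer only if exposed contents also fail with LysoTracker Deep Red and differential interference contrast shows no similar structures. Ambiguous species stay out of the design.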